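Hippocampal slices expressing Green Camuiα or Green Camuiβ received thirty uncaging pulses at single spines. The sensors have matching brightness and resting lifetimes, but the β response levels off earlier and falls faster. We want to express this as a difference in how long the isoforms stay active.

Sustained activity requires phosphorylation between neighbouring subunits. With assembled fraction f, the signal therefore approximates A[f exp(−t/τslow) + (1 − f) exp(−t/τfast)]. Lowering f reduces persistence and buildup, and dividing by A cannot undo that. Tags that spare α appear to lower f for β, although the evidence comes from lysate.

Estimate f by fluorescence-detection size-exclusion chromatography of each sensor, dividing the peak area matching a singly tagged reference by the total. If it is low, change linkers or add untagged subunits, then repeat sizing and imaging before attributing amplitude or decay to isoforms.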